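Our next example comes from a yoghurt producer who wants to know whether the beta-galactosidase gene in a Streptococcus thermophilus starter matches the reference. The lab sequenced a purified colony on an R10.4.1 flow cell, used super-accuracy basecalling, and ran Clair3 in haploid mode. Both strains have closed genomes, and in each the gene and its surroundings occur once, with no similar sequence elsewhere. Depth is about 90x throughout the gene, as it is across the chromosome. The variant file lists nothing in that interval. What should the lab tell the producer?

They should say that the gene matches, once they have made the routine checks. Let us see why that reading is sound.

Recall when an empty interval can deceive you. A genome carries two long, similar stretches, and the strain has many differences from the reference within them. Reads from one stretch can then align to the other, diluting the true base until a haploid caller reports nothing. Coverage can look ordinary because reads move in both directions. Such a locus needs allele counts, reads tied to unique flanks and a second opinion from Medaka.

All of that requires a second place for the reads to come from or go to. Here, the gene occurs once in both closed genomes, and nothing else resembles it. We can therefore proceed as we would for any ordinary gene.

First, confirm that the contig name and coordinates you searched belong to the reference used for mapping. A query against the wrong name can also come back empty.

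Second, confirm that Clair3 finished and that its model matches the basecaller.

Third, make sure you looked at the complete output, including any records that failed a quality filter.

Fourth, check that reads cover the gene from start to stop. We already have that answer, since depth is about 90x throughout.

Finally, write the result: "The beta-galactosidase gene matches the reference, with no variants detected at approximately 90x depth." Give the reference accession and software versions alongside it.

Clair3 is extremely accurate for SNPs in unique sequence with reads of this quality, so its silence here is good evidence. There is no reason to run another caller or sort reads by their flanks. The producer can have the answer today.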